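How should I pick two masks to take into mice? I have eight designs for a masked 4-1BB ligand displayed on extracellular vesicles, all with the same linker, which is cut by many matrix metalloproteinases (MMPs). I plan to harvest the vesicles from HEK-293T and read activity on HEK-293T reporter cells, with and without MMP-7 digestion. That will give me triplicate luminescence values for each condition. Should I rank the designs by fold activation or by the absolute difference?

Neither ranking is useful until the undigested values reflect the masks. HEK-293T supplies MMPs of its own, and they can leave a masked membrane glycoprotein with your kind of linker almost as active as the unmasked one. Your best mask could score close to onefold. The effect is not consistent from lab to lab, so measure it in your setup as follows.

1. Prepare mock vesicles, unmasked ligand and, for each design, a partner with a length-matched 3C protease linker. Put a tag on every mask.

2. Run a western blot of undigested vesicles beside MMP-digested ones. Probe for both tag and ligand, since cleavage removes the tag and moves the ligand band down.

3. Assay equal amounts of ligand, and calculate leak as (undigested − mock)/(unmasked − mock). Exclude designs that stay inactive after digestion, because a broken protein can pass for a well-masked one.

4. Compare each pair. If leak is acceptable, keep your cells. If the 3C partner leaks too, that mask needs improving. If only the MMP version leaks, suspect the producers when the blot shows cut protein, and the reporters when it shows intact protein.

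5. For cleavage by the cells, titrate the broad-spectrum inhibitor marimastat, covering production and readout if you are unsure of the stage. Background falls as the dose rises, but some remains. Remove the drug before adding MMP-7.

6. If the remainder would obscure differences between masks, knock out MMP-2, -11, -15, -16 and -17. You can electroporate Cas9 with three guides per gene, sort single cells and sequence every locus. Use that background for both vesicle production and the reporter, since changing only the producers has not been shown to suffice. The knockout removes the background without costing yield, and MMP-7 still gives full activation.

7. Repeat the comparison under the conditions you settled on. Among designs that regain full activity on digestion, take the two with the lowest leak into mice.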